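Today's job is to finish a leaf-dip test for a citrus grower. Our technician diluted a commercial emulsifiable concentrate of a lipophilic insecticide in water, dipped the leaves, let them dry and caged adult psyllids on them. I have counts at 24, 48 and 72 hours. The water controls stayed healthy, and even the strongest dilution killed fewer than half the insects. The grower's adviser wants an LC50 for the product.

Weak contact kill would make me add 0.01% Tween-80 if this were a bare compound applied without surfactant. But an emulsifiable concentrate already contains surfactants, and the question concerns the product as sold. I'll keep diluting in water and extend the concentrations upward until they bracket half kill. With control mortality under 10%, I'll correct the treated proportion dead, T, for the control proportion, C, using (T − C)/(1 − C). Then I'll fit the curve and report the LC50 with the formulation and exposure time.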